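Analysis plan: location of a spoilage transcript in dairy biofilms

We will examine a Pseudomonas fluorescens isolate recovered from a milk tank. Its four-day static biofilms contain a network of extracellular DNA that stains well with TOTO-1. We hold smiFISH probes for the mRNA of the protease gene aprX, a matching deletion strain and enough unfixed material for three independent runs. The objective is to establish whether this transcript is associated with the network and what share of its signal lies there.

The primary analysis will use partly digested biofilms. In P. aeruginosa, extracellular DNA masks the mRNA attached to it, so probing only native material could wrongly suggest an empty network. Whether P. fluorescens behaves similarly is uncertain, and a dose series will test this.

Before hybridisation, matched samples will spend 30 minutes at 37°C in 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I. We will score probe intensity and fibre continuity, then fix the working concentration as the lowest that yields distinct signal without fragmentation. We provisionally expect 0.05–0.1 mg/mL. Enzyme-free samples will serve as the structural reference.

The endpoint will be the Manders coefficient, calculated after thresholding:

M = probe intensity in pixels positive for extracellular DNA ÷ total probe intensity.

Contrast will be set on fibres rather than dead cells. Detection will require signal above identically digested deletion-strain, scrambled-probe and FLAP-only controls. Sense-strand probes will check for binding to exposed DNA.

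Values will be reported as accessible RNA at the stated dose. If every dose is blank, we will report non-detection without claiming absence.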